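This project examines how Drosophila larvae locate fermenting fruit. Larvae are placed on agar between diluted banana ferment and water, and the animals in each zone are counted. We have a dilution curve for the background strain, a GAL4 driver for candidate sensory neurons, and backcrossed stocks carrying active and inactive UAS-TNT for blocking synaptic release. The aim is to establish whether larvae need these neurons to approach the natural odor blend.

Rationale. Comparing active with inactive TNT under the driver could exaggerate or invent a requirement. The active strain can apparently reduce attraction without a driver, despite backcrossing and at a dose that saturates the wild-type response. Normal crawling would not exclude such a sensory defect. The evidence is limited to one odorant and assay, and the cause is unproven, so we will measure the bias for our ferment.

Step 1. We will prepare driver with active TNT (A), driver with inactive TNT (B), active TNT crossed to the background strain (C), and inactive TNT crossed to the background strain (D).

Step 2. We will pilot B, C and D across several dilutions and select the lowest concentration at which all are robustly and similarly attracted. The response of C matters most, because the wild-type curve cannot reveal its deficit. The concentration will be fixed before A is tested.

Step 3. All four genotypes will run together, with about 20 plates of 50 larvae per genotype. Each plate yields one preference index, (O − S)/(O + S), where O and S are the counts in the ferment and water zones.

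Step 4. We will fit a two-way ANOVA with driver presence and TNT form as factors. A requirement will be claimed only if post-hoc tests place A below both B and C. The specific effect, (A − B) − (C − D), will be reported with its confidence interval.

Step 5. We will check that an unrelated driver with active TNT leaves attraction intact, and seek confirmation with a receptor mutant if one is available.

Interpretation. If C is as impaired as A, the experiment shows no role for the neurons. If cross C fails, we will report only a genotype difference until the full set is repeated. Conclusions will apply to the chosen dilution, since equally attractive doses may use different pathways.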